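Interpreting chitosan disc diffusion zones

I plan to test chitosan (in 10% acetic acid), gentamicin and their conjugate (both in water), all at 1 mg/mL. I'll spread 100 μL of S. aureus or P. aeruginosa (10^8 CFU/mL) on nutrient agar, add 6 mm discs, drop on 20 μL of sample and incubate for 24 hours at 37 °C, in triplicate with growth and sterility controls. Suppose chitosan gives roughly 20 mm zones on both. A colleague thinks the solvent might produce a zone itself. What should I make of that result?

Let's imagine we credit chitosan with those zones and turn out to be wrong. Our growth and sterility controls would still look fine, because neither tests the solvent, and only the chitosan discs contain acid.

Is there enough acid to matter? At 10%, our 20 μL delivers about 2 mg of acetic acid against just 20 μg of chitosan. A 20 mm zone in agar 4 mm deep occupies about 1.3 mL, so we get roughly 0.15% acid across it. That is around the inhibitory range for both organisms, and nutrient agar has little buffering capacity.

Could chitosan reach that far anyway? It is a large polycation that binds to paper and agar and loses solubility near neutral pH, so we expect it to stay close to the disc.

Your colleague is therefore very likely right: the zones are mostly or entirely due to acetic acid, and we cannot compare them with gentamicin or the conjugate. Let's run 20 μL of 10% acid alone, expecting a similar zone. To measure chitosan itself, we should use minimal acid, adjust to about pH 6, and run broth dilution with viable counts against a vehicle matched for acetate and pH.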